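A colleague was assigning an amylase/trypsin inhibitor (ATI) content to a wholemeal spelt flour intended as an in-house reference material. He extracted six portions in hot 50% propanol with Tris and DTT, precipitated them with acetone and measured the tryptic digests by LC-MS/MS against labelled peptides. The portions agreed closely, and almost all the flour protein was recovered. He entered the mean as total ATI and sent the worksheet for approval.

The value is repeatable, but it is probably low. ATIs form so little of the flour protein that a substantial share can go missing without noticeably changing bulk recovery. Labelled peptides do not track that loss. With wheat flour, his workflow tends to recover less 0.19, 0.53 and WASI than plain ammonium bicarbonate does, and about the same amount of CM types, so the sum drops.

Before approval, he should extract fresh 50 mg portions with two successive 0.5 mL volumes of 50 mM ammonium bicarbonate at pH 7.8, allowing 30 minutes each at room temperature. The pooled, vacuum-dried supernatants go into equal parts Tris (pH 8.5) and 1-propanol with the standards, followed by reduction, alkylation, drying and overnight trypsin digestion.

Evidence across laboratories is mixed, so he should repeat his original preparation alongside these replicates and compare the spelt inhibitors one by one. If bicarbonate gives more, he should assign that value and label it as bicarbonate-extractable ATI, since complete recovery remains unproven.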